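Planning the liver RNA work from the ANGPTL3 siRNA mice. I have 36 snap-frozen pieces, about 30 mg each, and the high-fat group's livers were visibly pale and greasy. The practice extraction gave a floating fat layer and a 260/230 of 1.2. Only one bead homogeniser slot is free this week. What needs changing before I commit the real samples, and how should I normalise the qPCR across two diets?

Use less tissue and remove the fat before phase separation. Chip off 10 to 15 mg on dry ice and homogenise in 1 mL TRIzol or QIAzol. Spin at 12,000 g for 10 minutes at 4°C, transfer the lysate from beneath the fat, and add 200 µL chloroform. Take the aqueous phase conservatively onto a silica column, with DNase, an extra ethanol buffer wash and a dry spin.

Your 260/230 most likely reflects guanidine or phenol carryover, which those washes should fix. If it stays low, reprecipitate with sodium acetate and ethanol and wash twice in 75% ethanol. Try this on spare fatty liver first, aiming for 1.8 or above and a RIN above 7.

Use your slot to homogenise all 36, keeping each frozen until it meets the reagent. Lysates keep for months at −80°C, so you can extract later in batches of twelve, balanced across diet and treatment.

For qPCR, reverse transcribe equal amounts of RNA, say 1 µg. Test Ppia, Tbp, Hprt and Rplp0 across all groups, and normalise to the geometric mean of the steadiest two or three, since Gapdh and Actb can shift with diet. Express knockdown against each diet's own control siRNA group, and analyse ΔCt values by two-way ANOVA.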